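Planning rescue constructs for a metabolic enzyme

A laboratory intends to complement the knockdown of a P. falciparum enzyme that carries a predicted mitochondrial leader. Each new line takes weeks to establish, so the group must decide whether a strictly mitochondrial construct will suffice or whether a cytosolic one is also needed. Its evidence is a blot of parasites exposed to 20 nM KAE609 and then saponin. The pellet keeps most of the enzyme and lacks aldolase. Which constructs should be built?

Measure retention again after two hours in 1 µM KAE609, with vehicle and 100 nM alongside, before choosing any construct. The design depends on whether a cytosolic pool exists, and the present blot could conceal one. Proteins leave permeabilized parasites with unequal ease. A dose that stops growth and clears aldolase can leave another cytosolic enzyme in the pellet, where it passes for mitochondrial. A rescue built on that reading might omit a compartment in which the enzyme works.

Begin with synchronized trophozoites at 30–34 hours in normal-sodium medium, and verify that the saponin lot frees aldolase only from drug-treated cells. Allot about ten million infected cells to each condition. After treatment, leave the drug in place and add saponin to 0.05%. Wash twice with PBS, solubilize in 2% SDS, and blot equal parasite equivalents for the enzyme, aldolase, EXP2 and a soluble matrix protein. Should aldolase persist, examine stage and saponin before escalating the dose.

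Retention equals the enzyme/EXP2 ratio of the treated pellet divided by that of the vehicle pellet. Provided the matrix protein is retained, the 1 µM value guides the choice.

- Retention near one supports starting with the mitochondrial construct, although a very small cytosolic pool could go undetected.
- Reproducible partial loss, even a minor loss seen only at 1 µM, justifies building both constructs and testing them separately and together.
- Complete loss makes the cytosolic construct the priority.

Confirm the identity of the retaining organelle by imaging a fluorescently tagged enzyme with a mitochondrial marker, using unfixed cells on poly-lysine within about 15 minutes of extraction. Assign percentages only once retention has stopped falling with dose.

The recommended concentration derives from one enzyme in drug-sensitive parasites, and it needs revalidation for resistant lines or large complexes. Complete release of a leaderless copy is the most direct check.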